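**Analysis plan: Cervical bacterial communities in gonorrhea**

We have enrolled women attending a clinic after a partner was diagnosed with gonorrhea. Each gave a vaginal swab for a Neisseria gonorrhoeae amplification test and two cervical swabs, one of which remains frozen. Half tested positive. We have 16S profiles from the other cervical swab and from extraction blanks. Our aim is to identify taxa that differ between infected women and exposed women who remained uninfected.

With half the cohort positive, even a good diagnostic will leave appreciable infection among the negatives. That fraction is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se clinical sensitivity and Sp specificity. Sensitivities of 90% to 95%, with near-perfect specificity, imply roughly 5% to 9%. We will therefore investigate gonococcal reads in negative women. The diagnostic's lower detection limit cannot rule out organisms that its swab never collected.

1. Before fixing groups, we will verify that our database assigns gonococcal variants and search every library.
2. We will compare the discordant fraction with our estimate and look for comparable reads in blanks or clustering beside high-burden samples.
3. Discordant women's frozen swabs will be extracted separately for replicate qPCR that distinguishes gonococci from other Neisseria. Blanks and women negative by both methods will establish background. We assume no confirmation rate, because the limited evidence concerns chlamydia.
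4. If positivity clearly exceeds background, confirmed women will be analyzed as infected, with original labels used in a sensitivity analysis.
5. Absent reads will never reverse a positive diagnosis.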